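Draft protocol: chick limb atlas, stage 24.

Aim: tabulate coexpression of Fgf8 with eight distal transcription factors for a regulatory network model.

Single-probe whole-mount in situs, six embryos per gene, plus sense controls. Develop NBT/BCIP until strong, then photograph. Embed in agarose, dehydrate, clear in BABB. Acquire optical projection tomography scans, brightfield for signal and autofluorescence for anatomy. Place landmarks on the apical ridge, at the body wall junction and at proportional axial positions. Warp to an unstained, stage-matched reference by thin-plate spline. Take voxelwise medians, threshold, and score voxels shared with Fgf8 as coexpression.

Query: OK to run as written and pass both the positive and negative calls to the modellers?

What does a shared voxel mean here? Each gene comes from different embryos. So it means two signals landed together after warping. That is useful for broad domains. Is Fgf8 broad? No. At stage 24 it marks the apical ectodermal ridge, a thin strip of epithelium. Many distal transcription factors lie in the mesenchyme directly beneath it.

Are the routine risks covered? Mostly. Sense controls address background, and stage matching limits differences in shape. Strong staining worries me more. Dense precipitate can distort the reconstruction and broaden the apparent domain. It also blocks autofluorescence, so Fgf8 stain can obscure the very ridge used for landmarks.

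Can the warp keep ridge and mesenchyme apart? I doubt it. A thin-plate spline matches the chosen points and interpolates smoothly between them. It knows nothing about tissue boundaries. An error of a few tens of micrometres is comparable to the height of the ridge. That could push Fgf8 into mesenchyme and create false overlap.

Would the negatives still be safe? I would like to think six embryos protect them. But consider the median. If the thin stripe lands in a slightly different place each time, few voxels will be positive in most embryos. Thresholding could then shrink or erase it. The same could happen to a transcription factor's ridge expression while its broad mesenchymal domain survives. True coexpression would be scored as absent.

I would therefore pass neither set of calls as written, and I am fairly confident about that. Keep the atlas for broad domains. Base the Fgf8 table on sections, using two-colour fluorescent in situs for each of the eight pairs and scoring ridge and mesenchyme separately. Otherwise the modellers risk mistaking signalling between neighbouring tissues for regulation within one cell.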